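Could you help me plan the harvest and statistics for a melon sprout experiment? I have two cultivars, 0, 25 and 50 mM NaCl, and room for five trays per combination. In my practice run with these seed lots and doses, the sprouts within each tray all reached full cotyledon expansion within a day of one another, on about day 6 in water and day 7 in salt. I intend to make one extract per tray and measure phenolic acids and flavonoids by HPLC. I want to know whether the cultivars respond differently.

One extract per tray is right for your seed. It would be a poor choice if a tray produced some ready sprouts after one week and others after two, as seed saved from hybrid fruit can. Such groups may look identical yet differ in phenolics more than your doses would make them differ, and may react differently to salt. They then need separate samples and a cohort term in the model. Your sprouts develop together within each tray at every dose, so there are no such groups to separate.

1. Sow the same lots under the practice conditions, using enough seed for at least 0.1 g of dry tissue per tray, plus a reserve.
2. Randomize the thirty trays across the shelves. Replace evaporated water so that salt concentrations stay steady.
3. Harvest each tray at full cotyledon expansion. Record the date, the sprout count and the number of ungerminated seeds.
4. Take the same organs throughout, rinse and blot them consistently, and record fresh weight and shoot and root lengths.
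5. Combine each tray's sprouts, freeze them promptly, freeze-dry, weigh and grind.
6. Extract equal masses and run them in random order with standards and blanks. Average repeat injections, since the tray is your replicate.
7. For each compound and class, fit salt, cultivar and their interaction. With one value per tray, you need no random tray term. Check the residuals and adjust for multiple testing.
8. Report each dose against its own cultivar's control, with confidence intervals. The interaction tests whether the cultivars respond differently.

State in your methods that salted trays were harvested about a day later, so readers know that you compared sprouts at equal stage.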